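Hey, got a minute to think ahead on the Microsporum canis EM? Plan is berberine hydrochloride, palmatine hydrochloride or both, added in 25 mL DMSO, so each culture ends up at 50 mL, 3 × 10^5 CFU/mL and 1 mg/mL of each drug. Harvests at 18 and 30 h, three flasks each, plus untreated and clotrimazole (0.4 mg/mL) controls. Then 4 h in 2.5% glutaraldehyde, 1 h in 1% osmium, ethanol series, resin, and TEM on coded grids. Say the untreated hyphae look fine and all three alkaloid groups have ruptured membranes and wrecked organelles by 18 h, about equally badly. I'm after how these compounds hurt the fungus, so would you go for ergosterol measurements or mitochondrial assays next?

That 25 mL of DMSO in a 50 mL culture is 50% solvent, and antifungal assays normally stay at about 1% or less. At half the volume, DMSO itself will disrupt membranes and should wreck the cells well within 18 h. That would explain why all three alkaloid groups look equally bad. Your untreated flasks can't separate drug from solvent, and clotrimazole won't settle it either. The alkaloids may well do damage, but these images couldn't tell you so.

I'd hold off on both follow-ups and fix the dosing first. At 1% you have 0.5 mL of DMSO for 50 mg of each drug, which may not dissolve, so check solubility and lower the dose if needed. Working around the MIC would be more informative anyway. Match the DMSO across treatments, add a vehicle-only group, and include a harvest after a few hours. If the vehicle hyphae look healthy, let the earliest lesion choose: ergosterol and permeability assays if the membrane goes first, or mitochondrial assays if mitochondria swell while it's still intact.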